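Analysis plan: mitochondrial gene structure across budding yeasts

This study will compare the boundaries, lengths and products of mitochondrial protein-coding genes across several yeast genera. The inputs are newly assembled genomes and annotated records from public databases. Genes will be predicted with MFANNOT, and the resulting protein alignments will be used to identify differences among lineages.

A quick run under table 3 would make many proteins too long, and those errors could be mistaken for lineage differences. With that table, MFANNOT can select AUA codons in AT-rich upstream DNA as starts, while completeness checks still pass.

We will therefore fix all coordinates using table 4 (`-g 4`) and bring public records to the same standard. Translation will be a separate stage, with each species' code inferred by Codetta. Where CUN encodes leucine, table 4 proteins will be retained. Where it encodes threonine, joined exons will be retranslated with table 3 and the records relabeled. A custom table will be considered where AUA appears to remain isoleucine. Assignments for rare codons will be treated as provisional.

Core genes will be required to begin with AUG unless direct evidence supports another initiator. Alignments with curated homologs will be screened for overhangs, truncations, readthroughs and intron errors. Frameshifts and bypassed elements will be annotated manually. Because the size of the start errors is poorly documented, we will measure it with a parallel table 3 run.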